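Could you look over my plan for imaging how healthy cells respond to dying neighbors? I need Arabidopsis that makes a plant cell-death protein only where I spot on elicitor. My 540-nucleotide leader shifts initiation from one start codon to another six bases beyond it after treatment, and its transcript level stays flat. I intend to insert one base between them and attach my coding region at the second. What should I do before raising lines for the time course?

Give the first start a strong, adenine-rich Kozak context and add 15 spacer nucleotides along with your extra base, making the gap 22. Otherwise, ribosomes scanning past that start may cause lesions before treatment. Either addition alone can still leak, and induction can survive both, even without native downstream sequence. Keep the whole leader, avoiding new starts and any decoy-frame stop before the payload. The evidence comes from one leader, so immunoblot mock and elicited stable lines before trusting that those neighboring cells begin healthy.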